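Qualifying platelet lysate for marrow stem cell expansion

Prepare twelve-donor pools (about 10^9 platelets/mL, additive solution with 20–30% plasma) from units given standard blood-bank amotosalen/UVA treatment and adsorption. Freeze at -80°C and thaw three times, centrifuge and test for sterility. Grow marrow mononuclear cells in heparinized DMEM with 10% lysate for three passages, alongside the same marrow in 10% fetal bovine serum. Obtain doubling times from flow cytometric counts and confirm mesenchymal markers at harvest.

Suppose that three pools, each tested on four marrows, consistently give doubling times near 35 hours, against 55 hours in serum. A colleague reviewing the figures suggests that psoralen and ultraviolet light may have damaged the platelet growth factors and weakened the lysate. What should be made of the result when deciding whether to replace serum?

Amotosalen acts mainly on nucleic acids, intercalating and forming crosslinks under UVA. The activity of a lysate comes from proteins such as PDGF, TGF-β and EGF that are already stored in the platelets, and their release by freezing and thawing needs no intact DNA or RNA. Some incidental protein oxidation or platelet loss during processing is possible, so a modest reduction in potency is a reasonable thought.

To affect this decision, however, the loss would have to leave the lysate inferior to serum. Every pool tested had already been treated, so any damage is included in the 35-hour doubling time. Over a week of exponential growth, that rate gives roughly 28-fold expansion, against roughly 8-fold in serum. Damage could only have narrowed this advantage. Pairing each marrow across the two media rules out donor differences as its cause, and agreement among three pools makes a lucky batch unlikely.

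An untreated lysate arm would reveal whether the treatment costs any potency, but the choice here is between treated lysate and serum, and those have been compared directly.

Accept the result: the treated lysate supports substantially faster expansion. With sterility and mesenchymal markers confirmed as specified, replace the serum with 10% lysate.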